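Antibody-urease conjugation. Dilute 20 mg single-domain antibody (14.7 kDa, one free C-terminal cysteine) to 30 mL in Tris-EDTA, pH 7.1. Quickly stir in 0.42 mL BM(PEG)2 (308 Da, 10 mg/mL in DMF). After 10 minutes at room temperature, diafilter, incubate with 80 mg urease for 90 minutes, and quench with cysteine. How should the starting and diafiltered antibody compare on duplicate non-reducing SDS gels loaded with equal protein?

The comparison depends mainly on your linker-to-thiol ratio. You have about 1.36 µmol of antibody, at 45 µM, and 4.2 mg of BM(PEG)2, which is 13.6 µmol or about 450 µM. That is a tenfold molar excess, giving twenty maleimide groups per cysteine. At pH 7.1 the reaction strongly favours thiols and should be essentially complete within ten minutes.

Because the linker is symmetrical, an antibody that has already reacted could capture a second one, making a dimer that cannot attach to urease. However, an unreacted cysteine sees about 18 to 20 equivalents of maleimide on free linker, against an average of only about half an equivalent on modified antibody. Assuming equal reactivity, that puts roughly 5% of the antibody into dimers, and the slower reaction between two proteins may lower it further. For dimer to dominate, the effective linker supply would have to approach one equivalent or less. Slow addition or poor mixing could raise the fraction, but you are stirring it quickly into dilute protein.

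The free cysteine could also form disulfide dimers, which a non-reducing gel would preserve. EDTA and near-neutral pH limit this, and once the cysteines are capped, neither route can produce much more dimer during diafiltration. Any pre-existing disulfide dimer should appear in both lanes.

You should therefore see very similar lanes on both gels, each dominated by a monomer band near 15 kDa of comparable intensity. The linker adds only 308 Da, about 2%, so any shift will be slight or invisible. The diafiltered sample may show a faint additional or stronger band near 30 kDa, amounting to roughly a few percent of the protein, which is no reason to change the procedure. The gel won't establish that the monomer carries linker, so use intact mass spectrometry if you need to confirm that.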